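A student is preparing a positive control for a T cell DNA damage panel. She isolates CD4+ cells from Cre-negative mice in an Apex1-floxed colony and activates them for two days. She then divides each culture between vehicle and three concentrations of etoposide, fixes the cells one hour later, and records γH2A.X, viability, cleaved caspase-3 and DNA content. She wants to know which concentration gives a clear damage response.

Begin with the origin of the fluorescence. Kinases phosphorylate H2A.X near breaks and stressed replication forks, so an approximate description is:

Intensity = background + signal from normal cycling and repair + signal from added breaks.

Subtracting one sample from another isolates the last term only when the first two are comparable. In activated T cells the middle term is large. Deleting Apex1 can shrink it, plausibly because abasic sites go uncut and fewer cells keep cycling. A knockout can therefore look dimmer while carrying more lesions. Laboratories disagree on how consistently this happens, so anyone deleting the gene should test it alongside a direct lesion assay.

These mice, however, have no Cre, and their floxed gene remains functional. Every tube also comes from a shared culture, with only an hour for its composition to change. Etoposide adds breaks by trapping topoisomerase II on cleaved DNA. The samples thus start from the same baseline, and the usual reading, that more staining means more damage signaling, applies.

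The calculation follows directly.

1. Select live, single, caspase-negative cells, so that apoptotic fragmentation does not contribute another term.
2. Take the vehicle median, V, for each donor. It estimates background plus normal activity, and should be substantial in these activated cells.
3. Take the treated median, T, at each concentration, and calculate T − V. The shared terms approximately cancel, leaving the drug response.
4. Repeat the subtraction within DNA-content gates, since both baseline and drug sensitivity vary through the cell cycle.
5. Plot the differences against concentration, with donors as replicates. Expect positive values that rise and may eventually level off.
6. Choose the lowest concentration that separates clearly from vehicle in every donor while preserving viability.

That concentration provides the positive control. The difference measures relative signaling, so it should not be reported as an absolute number of breaks.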